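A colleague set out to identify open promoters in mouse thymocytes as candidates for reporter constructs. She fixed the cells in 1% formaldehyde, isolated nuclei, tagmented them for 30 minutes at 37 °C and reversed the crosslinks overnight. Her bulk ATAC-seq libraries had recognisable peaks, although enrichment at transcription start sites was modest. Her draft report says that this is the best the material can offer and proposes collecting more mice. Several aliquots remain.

Writing off these samples would blame the material for a weakness that may partly come from the reaction. Her 37 °C incubation is right for native nuclei, whose start-site enrichment falls with extra heat. Crosslinked nuclei can instead score about one and a half times higher at 55 °C, though probably still below fresh ones.

That benefit is not established for mouse thymocytes, so she should tagment matched aliquots at 37 °C and 55 °C for 30 minutes without shaking, leaving everything else unchanged. For each library, she should divide peak aggregate start-site coverage by coverage 2 kb away and inspect her candidate promoters. Alongside that belong the mitochondrial proportion and the proportion of nuclear reads in a shared peak set. The latter may look unchanged even when promoters improve.

If enrichment rises, she should adopt 55 °C for the whole project. The price is marginally lower enhancer coverage and more mitochondrial sequence, so she must order at least her nuclear read target divided by one minus the mitochondrial proportion.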